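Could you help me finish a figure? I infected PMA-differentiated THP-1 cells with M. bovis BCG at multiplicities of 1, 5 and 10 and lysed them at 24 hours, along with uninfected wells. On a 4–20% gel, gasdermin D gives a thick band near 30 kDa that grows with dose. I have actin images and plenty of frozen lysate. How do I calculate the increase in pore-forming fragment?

Most people would box the thick band and divide by actin. In mycobacteria-infected THP-1 cells, however, that box can enclose two gasdermin D fragments, only one of which matches the pore-forming form. If they are equally intense, you double your answer. A second antibody may recognize both, so you need a positional reference.

Treat differentiated THP-1 cells with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Run this lysate beside your samples on a 12% Bis-Tris gel at 20 µg per lane. Use a long run and a short exposure to distinguish bands 1–2 kDa apart.

Measure only the band level with the reference fragment. Expect the upper one, but let the alignment decide, because evidence for this doublet is limited. At each dose, divide band/actin by the uninfected band/actin. If the uninfected signal is at background, plot band/actin itself. Report any second band separately as unassigned, and label your axis as cleavage, since the blot does not demonstrate pores.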